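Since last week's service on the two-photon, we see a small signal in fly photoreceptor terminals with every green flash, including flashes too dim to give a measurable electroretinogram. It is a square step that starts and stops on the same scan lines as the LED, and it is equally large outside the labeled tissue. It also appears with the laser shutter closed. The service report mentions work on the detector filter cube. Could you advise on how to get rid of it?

Green LED light is reaching your detector, most likely because a filter was left out, swapped or badly seated during the service. A signal that follows the LED with the laser shuttered can't be two-photon fluorescence.

With the PMTs powered off, compare the cube's emission filter and dichroic against the original specification, and check their seating and orientation. A wider replacement bandpass could easily admit green light that the old one blocked. If the parts are right, look for a loose cover or missing seal.

To tell these apart, keep the laser shuttered, cap the objective with something opaque and flash the LED. If the step disappears, light is coming through the optics, so ask the engineer to restore the original filtering. If it persists, shroud the housing with black foil to find the gap. Should it survive even with the LED itself fully covered, it's electrical pickup, so check grounding and separate the LED and PMT cables.

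If some bleed-through remains, put a bandpass on the LED that doesn't overlap your detection band, since LEDs have broad spectral tails. The fallback is to gate the LED so it fires only during scan flyback.

Last week's recordings are probably recoverable by subtracting the unlabeled background line by line before calculating ΔF/F, provided the detector wasn't saturated.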